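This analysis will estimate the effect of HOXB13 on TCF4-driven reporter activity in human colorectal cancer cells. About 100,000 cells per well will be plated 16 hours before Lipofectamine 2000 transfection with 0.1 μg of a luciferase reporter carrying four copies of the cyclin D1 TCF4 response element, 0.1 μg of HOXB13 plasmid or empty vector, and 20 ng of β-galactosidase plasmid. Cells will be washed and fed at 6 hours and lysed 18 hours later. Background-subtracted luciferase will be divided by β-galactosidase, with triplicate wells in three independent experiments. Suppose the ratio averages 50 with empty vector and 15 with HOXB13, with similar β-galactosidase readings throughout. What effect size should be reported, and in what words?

A cell in this assay has 16 hours to attach before it meets the lipid–DNA complexes. Over the next six hours it takes up the plasmids, usually together, and begins expressing them. After washing and feeding, it has 18 hours in which HOXB13 can accumulate and act. Wnt signalling is constitutively active in most colorectal lines, so TCF4 should still be driving transcription at lysis. Any luciferase made before HOXB13 builds up would slightly understate the repression.

The cell might be harmed by HOXB13 or reduce its transcription generally. To explain a fall from 50 to 15, however, that effect would have to be large, and it should also lower β-galactosidase. Those readings are similar, and both groups experience the same lipid, DNA load and handling.

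Inside the nucleus, HOXB13 encounters four repeated sites on a plasmid, which may respond more strongly than a natural promoter with its chromatin and other regulators. That could change the size of the effect at endogenous cyclin D1. It does not alter this estimate, because the quantity sought is the activity of the reporter itself.

The ratio is 15/50, or 0.30. Suitable wording is: “HOXB13 expression reduced β-galactosidase-normalised activity of a TCF4-responsive luciferase reporter by 70% (about 3.3-fold, to 30% of the empty-vector control) in colorectal cancer cells 24 hours after transfection.” The accompanying confidence interval should come from the three independent experiments.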